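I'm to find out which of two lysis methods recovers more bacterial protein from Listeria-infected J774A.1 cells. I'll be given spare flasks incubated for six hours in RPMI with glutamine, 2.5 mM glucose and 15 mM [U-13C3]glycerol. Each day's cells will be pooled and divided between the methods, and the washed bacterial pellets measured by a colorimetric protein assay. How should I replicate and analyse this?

These flasks offer a tracer to a host that also has its preferred food, an arrangement that can keep label from reaching anything inside. Indeed, this much glucose can leave both J774A.1 cells and their Listeria unlabelled by glycerol, probably by restricting its entry. For a question about glycerol use, I'd need about six glucose-free hours with 20 mM tracer to avoid a false negative.

But I'm measuring the amount of protein, and the colour reaction is indifferent to carbon isotopes. Both methods also start from the same pool, so a complete failure of labelling couldn't favour either.

I'll take the flasks as they come, run three aliquots per method on each of four days, and compare the daily means as pairs.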